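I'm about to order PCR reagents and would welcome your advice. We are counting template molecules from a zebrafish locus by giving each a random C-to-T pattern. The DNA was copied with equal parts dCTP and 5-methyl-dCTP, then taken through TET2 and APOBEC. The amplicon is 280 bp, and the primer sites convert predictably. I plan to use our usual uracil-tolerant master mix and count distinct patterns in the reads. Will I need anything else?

Your usual mix should do. Adding 5-methyl-dCTP to the PCR becomes relevant when TET2/APOBEC-converted templates are around 10 kb long, where standard nucleotides can fail to give complete products. Your amplicon is only 280 bp, and no need for that supplement has been shown for short libraries.

Go ahead with the uracil-tolerant enzyme and ordinary dNTPs, following the supplier's cycling conditions. Use the fewest cycles that provide enough material, and verify the size on a gel. After sequencing, check for roughly 40–60% cytosine conversion and count the patterns as planned.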